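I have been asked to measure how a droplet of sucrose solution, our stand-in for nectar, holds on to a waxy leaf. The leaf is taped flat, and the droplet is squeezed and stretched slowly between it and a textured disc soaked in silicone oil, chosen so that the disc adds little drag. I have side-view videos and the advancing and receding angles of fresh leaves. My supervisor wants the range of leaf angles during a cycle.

First I must measure angle and contact radius separately at each end, because my fresh-leaf angles may no longer apply. Oil can creep over the droplet and, if it only partly wets the wax, form a pinning ridge. The disc would then do nearly all the sliding while the leaf angle swings, without advancing or receding plateaus. On silanized glass that range roughly doubles. Wax may differ, so I will cycle a sessile drop's volume on the leaf before and after oil reaches it. A wider range would indicate pinning.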